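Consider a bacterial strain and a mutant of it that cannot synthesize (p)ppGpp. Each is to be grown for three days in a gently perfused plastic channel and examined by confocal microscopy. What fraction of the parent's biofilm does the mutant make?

Images record whatever is present, attached or otherwise. After flushing, these mutants show only residual aggregates, often containing filaments or dead cells. An unflushed image could include loose cells, and a flushed one could miss delicate biofilm, so the comparison needs both. At growth flow, film marked fields to identify drifting, unattached cells, and calculate R = mutant biomass / parent biomass from stacks. Flush both strains equally, well above growth flow without damaging parent structures, and recalculate R for those fields. If R holds steady, skip future flushes. If it declines, report both values.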